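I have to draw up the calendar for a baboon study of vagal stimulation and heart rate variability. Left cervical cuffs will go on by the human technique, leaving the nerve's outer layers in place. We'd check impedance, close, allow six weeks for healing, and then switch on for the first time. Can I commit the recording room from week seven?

People will ask about postoperative swelling, but six weeks should cover that.

My concern is that we first learn what the device is acting on after losing access to it. A method borrowed across species can take in a neighbour that was safely distant in the original, and nothing reveals this until function is tested.

If baboons carry their sympathetic trunk against the vagus, our recordings could understate or reverse the vagal effect, and correction would mean operating through scar. I don't know that they do, so we must look.

Rhesus macaques certainly can, sometimes with the nerves fused, and an unopened epineurium then puts both in the cuff and may produce tachycardia. I'll lengthen each operation to trace and separate the trunk, then run 30-second trains before closure. Slowed breathing with a nearly steady pulse is the rhesus benchmark, still to be confirmed in baboons. Acceleration will prompt reseating and another test. I'll confirm week seven once those checks are done.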